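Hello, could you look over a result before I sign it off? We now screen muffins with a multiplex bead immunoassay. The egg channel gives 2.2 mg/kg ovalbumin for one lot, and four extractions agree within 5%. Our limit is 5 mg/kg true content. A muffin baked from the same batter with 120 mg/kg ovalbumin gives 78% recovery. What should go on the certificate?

The usual calculation, 2.2/0.78 = 2.8 mg/kg, assumes that recovery at 120 mg/kg also applies to traces. Baked egg recovery can fall by about half over that span while replicates remain tight. Evidence for this is limited and comes from ELISA, but your beads also depend on extraction and antibody binding, so test it directly.

Hold the lot, since any recovery below 2.2/5 = 44% puts it over the limit. Using a diluted egg premix in the batter, bake a blank and muffins at 2.5, 5, 10 and 25 mg/kg. Assign their values from ovalbumin added divided by baked mass. Extract each several times alongside the lot.

Use one factor only if recovery is flat across those levels. Otherwise, plot true content against mean reading, join adjacent points with straight lines and read off the content at your sample's reading, without going below the lowest reference. Verify the curve with a separately made 5 mg/kg muffin. Certify compliance only if the lot reads below it by more than your measurement uncertainty.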